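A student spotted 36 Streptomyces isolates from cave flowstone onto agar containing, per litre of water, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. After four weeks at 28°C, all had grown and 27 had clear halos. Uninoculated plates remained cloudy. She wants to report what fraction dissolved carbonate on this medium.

**1. Her recipe is a minimal base with no added sugar. Why does that matter?**

Glucose in minimal agar can suppress clearing by cave Streptomyces, even when they grow well. A screen with sugar in every plate can therefore overlook most dissolvers, and its negatives need retesting without sugar. Her isolates have already been tested that way, so suppression by added glucose cannot explain the nine without halos.

**2. Can she count the plates as they stand?**

Yes. Every isolate grew, the incubation was long enough, and the controls show that the agar did not clear by itself. Her nitrogen source is asparagine, so acidification from an added ammonium salt is not a concern either. She divides positives by isolates tested, giving 27/36, or 75%. Her question requires no further plates.

**3. How should she word the result?**

She should give the recipe and state that 75% cleared it within four weeks at 28°C, while the remainder showed no detectable dissolution on that medium. This describes their capacity in the laboratory and leaves their activity in the cave open.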